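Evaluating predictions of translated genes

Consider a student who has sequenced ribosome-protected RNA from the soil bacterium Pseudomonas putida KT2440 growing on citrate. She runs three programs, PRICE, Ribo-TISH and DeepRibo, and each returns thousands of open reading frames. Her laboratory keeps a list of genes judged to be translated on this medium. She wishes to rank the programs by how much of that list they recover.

Such predictions arise when software infers coding boundaries from footprint patterns. Programs developed for eukaryotes often return short fragments within bacterial genes, possibly in part because bacterial footprints have weak three-nucleotide periodicity. An in-frame fragment ends at its gene's stop codon, so neither a shared stop nor simple overlap establishes that the gene was recovered. Lenient scoring can inflate sensitivity roughly tenfold.

The remedy is reciprocal overlap. For a coding region of length G and one same-strand prediction of length P, sharing S bases, accept the match only when S/G ≥ 0.7 and S/P ≥ 0.7. A 90-base call at the end of a 900-base gene fails because S/G is 0.1. Sensitivity is the fraction of listed genes with an accepted match.

Because 0.7 is a convention, the student should also report sensitivity at 0.01 and 0.9. Stable values suggest sound lengths, whereas a collapse calls for inspecting the lost genes in a genome browser. Where frame matters, she should additionally require a shared stop. Verifying exact starts takes separate evidence, such as initiation-site profiling.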